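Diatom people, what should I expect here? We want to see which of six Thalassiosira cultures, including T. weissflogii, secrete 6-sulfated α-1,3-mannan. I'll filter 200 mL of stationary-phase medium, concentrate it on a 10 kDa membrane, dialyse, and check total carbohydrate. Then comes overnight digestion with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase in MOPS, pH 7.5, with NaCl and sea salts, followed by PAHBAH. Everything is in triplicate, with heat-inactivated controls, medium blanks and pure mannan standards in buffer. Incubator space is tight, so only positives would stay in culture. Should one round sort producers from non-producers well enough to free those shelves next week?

Filtering, concentrating and dialysing should retain a large secreted mannan while removing free sugars and most of the medium's salt. Heat-inactivated controls account for reducing ends already present, and medium blanks cover anything the medium contributes. The pure standards show that the enzymes and PAHBAH work in your buffer. A clear increase over those controls would therefore be good evidence of a producer.

The negatives are the cultures you would discard, though, and they are less well supported. A 10 kDa membrane also concentrates the other polymers in stationary-phase medium, including proteins and other sulfated polysaccharides, and dialysis leaves them there. These could bind or inhibit your enzymes, or tie up the mannan. Because the enzymes act cooperatively, blocking the sulfatase alone could suppress most of the signal. Excess enzyme and overnight digestion help, but you don't know what counts as excess in that mixture, and the mixture will differ between species.

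An inhibited digest would look just like a non-producer in all three replicates, while the standards in buffer looked perfect. Total carbohydrate would only confirm that you recovered some polysaccharide. Even a positive T. weissflogii would not vouch for the other five concentrates. Inhibition is a risk rather than a certainty, but this design cannot reveal it before the cultures are gone.

I would add one thing to the same round: spike an aliquot of each concentrate with pure mannan, near the lowest amount you would care about, and digest it alongside the unspiked sample. Where the spike gives about the expected increase and the unspiked sample stays flat, record no detectable mannan under these growth conditions and free that shelf next week. Where recovery is poor, keep the culture, clean up its concentrate by anion exchange, and repeat the spiked and unspiked digests before deciding.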